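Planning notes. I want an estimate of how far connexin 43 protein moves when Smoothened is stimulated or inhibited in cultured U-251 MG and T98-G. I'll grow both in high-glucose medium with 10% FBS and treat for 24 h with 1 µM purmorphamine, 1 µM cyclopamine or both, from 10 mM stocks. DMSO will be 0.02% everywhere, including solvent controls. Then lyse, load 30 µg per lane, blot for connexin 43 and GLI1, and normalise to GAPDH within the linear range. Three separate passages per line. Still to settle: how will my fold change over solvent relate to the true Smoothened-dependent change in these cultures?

Cyclopamine can slow growth and kill cells independently of Smoothened, which could itself move connexin 43. That is mainly a concern at roughly 10 µM and above, though. At 1 µM it is in its usual on-target range, as is purmorphamine, so an off-target contribution over 24 h should be small. Each stock contributes 0.01% DMSO, so 0.02% everywhere matches the combination.

Cycling cells in 10% serum may have few cilia and respond only modestly. That would shrink the true change along with the measured one, and these cultures are what I am asking about. GLI1 will show how far canonical signalling moved, and attenuation of the purmorphamine effect by cyclopamine will support a shared target, although reversal may be partial because they compete.

Fold change over solvent should therefore be a fair estimate of the Smoothened-dependent change at these doses and 24 h. I'll quantify all connexin 43 phospho-forms together, normalise to GAPDH, divide by the same passage's control, and report each line's geometric mean with its confidence interval.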